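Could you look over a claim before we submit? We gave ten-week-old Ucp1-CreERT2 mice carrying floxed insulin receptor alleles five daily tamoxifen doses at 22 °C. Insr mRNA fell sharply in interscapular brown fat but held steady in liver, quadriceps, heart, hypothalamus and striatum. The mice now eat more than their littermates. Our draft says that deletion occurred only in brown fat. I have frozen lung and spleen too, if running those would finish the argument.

Lung and spleen would leave the main gap open. This driver can recombine in a small fraction of choroid plexus cells, which your brain samples do not test. Find candidate sites by imaging before you run more PCR.

1. Breed your driver to Rosa26-tdTomato and give the same five doses at ten weeks and 22 °C. Include Cre-negative mice for background and uninduced carriers for leakiness.
2. Inspect organs widely under a fluorescence stereomicroscope, then section them, preserving the ventricles and plexus.
3. Isolate each labeled site and test for the recombined Insr allele, since reporters can recombine more easily than your locus.
4. If Insr is deleted somewhere it could influence feeding, confirm the phenotype with an independent driver or local deletion.

If you submit first, write: "Insr mRNA was reduced in interscapular brown fat but not detectably in liver, quadriceps, heart, hypothalamus or striatum. This line can recombine a reporter in some choroid plexus cells, which we did not examine."

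The plexus evidence is thin and establishes neither Insr loss nor altered appetite. Your driver remains highly selective for brown fat.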